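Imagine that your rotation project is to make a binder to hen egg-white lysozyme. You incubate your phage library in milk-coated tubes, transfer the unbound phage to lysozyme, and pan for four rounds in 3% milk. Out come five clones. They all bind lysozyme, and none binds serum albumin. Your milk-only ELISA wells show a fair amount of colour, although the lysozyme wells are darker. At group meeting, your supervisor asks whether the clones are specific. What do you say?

You say that you still need to test α-lactalbumin. This milk protein shares lysozyme's fold, and its binders can survive both depletion and panning in milk. A clone can bind it as tightly as lysozyme while ignoring serum albumin. Those coloured milk wells make the check especially pressing.

So obtain purified bovine α-lactalbumin and note whether it is calcium-depleted. Titrate each clone against both proteins with the same orientation and fitting model, then divide the α-lactalbumin Kd by the lysozyme Kd. If you get about one, your clone cannot tell them apart.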